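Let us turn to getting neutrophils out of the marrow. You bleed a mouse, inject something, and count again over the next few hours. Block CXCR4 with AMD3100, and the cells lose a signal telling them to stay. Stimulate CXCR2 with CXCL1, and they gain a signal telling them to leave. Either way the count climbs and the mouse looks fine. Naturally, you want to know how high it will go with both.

Your most important decision is when to give each injection. Five milligrams per kilogram of AMD3100 and forty micrograms per kilogram of intravenous CXCL1, given at once, can rapidly kill a mouse, including your wild-type control. Separate tolerability does not guarantee joint tolerability. So write this down: give AMD3100, wait twenty minutes, then give CXCL1. Spaced that way, the same doses appear to be tolerated. Your controls get vehicle on the same clock.

We don't know the mechanism. The evidence is slim, mostly concerns irradiated mice, and is not consistent between labs. Test the spaced schedule yourself in a few animals, with humane endpoints settled and your eyes on them throughout. If they struggle, stop and revisit dose, route and gap.

Now, how high does it go? Count at baseline and hourly for three hours, divide by each animal's baseline, and show the absolute numbers too. One agent gives you about eightfold. The pair gives about ten- to fourteenfold, so expect roughly additive effects and at most a doubling.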